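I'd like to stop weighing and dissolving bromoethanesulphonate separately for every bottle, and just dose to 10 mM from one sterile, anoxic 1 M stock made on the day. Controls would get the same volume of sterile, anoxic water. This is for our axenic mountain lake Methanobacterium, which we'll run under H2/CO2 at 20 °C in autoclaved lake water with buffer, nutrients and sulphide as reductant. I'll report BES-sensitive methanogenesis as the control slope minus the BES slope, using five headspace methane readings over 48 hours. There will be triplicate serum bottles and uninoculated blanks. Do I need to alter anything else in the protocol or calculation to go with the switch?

Reaching 10 mM from a 1 M stock is a hundredfold dilution, or about 0.5 mL in a 50 mL culture. That addition lowers the concentrations of cells, buffer and sulphide by about 1% and slightly reduces the headspace. Because the controls receive an equal volume of water, both treatments change alike, and the conversion from headspace concentration to methane per bottle remains the same for each.

The stock itself presents no evident difficulty. The usual sodium salt of BES is soluble enough for a 1 M solution, and preparation on the day removes any concern about storage. Oxygen carried in with the dose could inhibit a methanogen and masquerade as a BES effect, but both additions are anoxic and the medium contains a reductant. Both are also sterile, which preserves the axenic culture. The water does not match the roughly 10 mM of added salt, but that small difference was equally present when the compound was weighed for each bottle.

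As for the calculation, BES can complicate work on mixed communities by affecting other organisms or redirecting hydrogen to competing processes. A pure Methanobacterium culture in autoclaved water has no such competitors and no methane oxidisers. Any abiotic methane background will appear in the uninoculated blanks, and a background common to both treatments cancels on subtraction. Methane carried over with the inoculum mainly shifts the intercept. Inhibition might be incomplete or take time to develop, but the reported quantity is explicitly the BES-sensitive rate, and five readings will already show any marked curvature over 48 hours. Neither possibility is introduced by using a stock.

A shared solution does mean that one weighing error would reach all three replicates. However, a single larger mass is easier to weigh accurately than several small ones, and the triplicates are there to capture variation between cultures given the same dose.

The cells will receive the same inhibitor at the same concentration, with a properly matched control. Switch to the stock as described, leaving the rest of the protocol and the calculation unchanged.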